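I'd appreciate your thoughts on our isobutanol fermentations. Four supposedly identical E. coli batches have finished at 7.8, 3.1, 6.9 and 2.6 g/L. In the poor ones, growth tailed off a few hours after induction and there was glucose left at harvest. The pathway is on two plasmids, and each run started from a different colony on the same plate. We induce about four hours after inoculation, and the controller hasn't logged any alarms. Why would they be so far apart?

My best bet is that inducing by the clock catches the cultures at different densities. A lagging culture gets induced too early, and expression burden or isobutyraldehyde then stalls it, leaving glucose behind. Check whether the poor runs had lower ODs at induction. Next time, inoculate to OD 0.1 from an exponential seed and induce at the OD of your best run.

Colony variation is the next suspect, since clones carrying two plasmids can differ in copy number or acquire rearrangements. Compare six colonies in duplicate screw-capped flasks, all induced at the same OD. If the spread disappears, timing was probably responsible. If it follows the colony, sequence both plasmids from a good producer. Either way, bank one good clone as single-use glycerol stocks and start every run from those.

Simple plasmid loss is less likely, as it usually gives cells that grow well but produce little. Plating harvest samples with each antibiotic and with neither will check that.

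If stalls persist, measure acetate and isobutyraldehyde as growth slows, using cold, sealed vials because the aldehyde is volatile. Aldehyde buildup calls for less inducer or more alcohol dehydrogenase, while several g/L of acetate calls for a slower glucose supply. Overlay the DO and base addition traces too, as runs can diverge without triggering an alarm.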